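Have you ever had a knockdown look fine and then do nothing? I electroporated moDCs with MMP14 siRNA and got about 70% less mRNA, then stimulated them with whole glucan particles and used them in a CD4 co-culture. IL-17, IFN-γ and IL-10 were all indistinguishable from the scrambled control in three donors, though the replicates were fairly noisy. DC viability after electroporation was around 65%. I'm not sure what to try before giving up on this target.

My first suspicion is leftover protein, since a 70% mRNA drop can leave plenty of active MMP14. Check by western or surface staining at 48 and 72 hours, including after glucan, which may change expression. If protein persists, wait longer or try another siRNA.

Check timing too. MMP14 helps activate TGF-β, which restrains IFN-γ in Th17 cells, but this takes many hours after dectin-1 stimulation, so adding T cells early could hide the effect. Prime for 48 hours and score the IFN-γ+ fraction of IL-17+ cells.

Electroporation stress could also flatten the response, given 65% viability. Compare untouched, mock and scrambled DCs with and without glucan. If pulsing blunts induction, soften the settings or try lipid transfection, and plate by live count.

Three noisy donors could also hide a moderate effect, so measure active TGF-β with reporter cells at 24 hours as a closer readout, alongside DC IL-1β, IL-6 and IL-23, with an MMP14-blocking antibody as an independent test. If protein is depleted, controls respond and five or six paired donors show nothing, I'd move on.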